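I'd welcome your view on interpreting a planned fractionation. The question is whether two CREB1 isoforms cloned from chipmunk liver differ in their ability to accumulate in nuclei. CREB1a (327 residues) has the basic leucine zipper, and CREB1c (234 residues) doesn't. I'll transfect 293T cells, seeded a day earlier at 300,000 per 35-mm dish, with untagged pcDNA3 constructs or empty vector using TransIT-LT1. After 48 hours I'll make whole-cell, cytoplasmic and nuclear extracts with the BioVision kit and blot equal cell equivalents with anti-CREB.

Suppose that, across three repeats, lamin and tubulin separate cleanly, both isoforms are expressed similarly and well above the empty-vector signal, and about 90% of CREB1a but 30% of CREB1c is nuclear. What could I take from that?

The straightforward reading is that CREB1a accumulates in nuclei much more effectively than CREB1c. Clean markers, equal cell equivalents and signals well above endogenous CREB make 90% versus 30% a convincing difference. It also makes mechanistic sense, because the basic region of the leucine zipper domain carries CREB's nuclear localisation signal and binds DNA. CREB1c, at roughly 25 kDa, is small enough to diffuse through nuclear pores, so some nuclear signal is unsurprising without that domain.

One might wonder whether overexpression in human kidney cells could create the difference. For that, excess protein would have to saturate import or retention for CREB1c alone, or CREB1c would have to depend on a partner missing from 293T cells. Yet the isoforms are expressed at similar levels in the same background, and CREB1a's 90% shows that import is coping with the load. CREB and the import machinery are highly conserved among mammals, and the isoform that fares poorly is the one lacking the known targeting region. The exact percentages might differ in liver, but your question concerns the proteins' relative ability, which a shared host tests well.

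The straightforward reading holds. You can conclude that CREB1a accumulates in nuclei far more efficiently than CREB1c, with about three times the nuclear share in these cells, consistent with the basic leucine zipper region providing nuclear import and retention.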